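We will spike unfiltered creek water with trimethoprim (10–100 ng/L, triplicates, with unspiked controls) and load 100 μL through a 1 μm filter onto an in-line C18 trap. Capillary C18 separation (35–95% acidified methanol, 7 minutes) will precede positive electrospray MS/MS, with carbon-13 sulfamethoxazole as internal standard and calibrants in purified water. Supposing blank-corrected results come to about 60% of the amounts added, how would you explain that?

I start with what the detector counts, which is trimethoprim ions formed in the spray, divided by ions from labelled sulfamethoxazole. That ratio tracks concentration only if creek water affects both compounds equally. Subtracting the unspiked control removes background trimethoprim, but it cannot correct a change in response.

The trap concentrates dissolved organic matter along with the drugs, and this can compete for charge and droplet surface during elution. Trimethoprim is a base, protonated in the acidic eluent, and with a start at 35% methanol I would expect it to elute early, among polar matrix components. Sulfamethoxazole is largely neutral there and should meet a different background. Trimethoprim need only be suppressed 40% more than the standard, which is quite ordinary for concentrated surface water. Enhancement of the standard would push the ratio the same way. I could therefore see 60% with no drug lost at all.

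Could it really be missing, though? Trimethoprim can bind to clay and organic particles that the filter removes. At an illustrative 50 mg/L of solids, losing 40% requires a partition coefficient of about 13,000 L/kg, whereas I would roughly expect tens to a few thousand. That makes sorption a minor contributor unless the creek is very muddy. Trap breakthrough is also possible for this polar cation, but the calibrants pass through the same step, so only extra loss caused by the matrix would count.

My likeliest explanation is ion suppression that the mismatched internal standard fails to correct, so I would not report 60% as physical recovery. To confirm it, I would infuse trimethoprim after the column while running creek water and purified water, looking for a dip at its retention time. Comparing spikes made before and after filtration would check particle loss. I would then quantify with isotope-labelled trimethoprim or standard addition, since uncorrected creek results would run about 40% low.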